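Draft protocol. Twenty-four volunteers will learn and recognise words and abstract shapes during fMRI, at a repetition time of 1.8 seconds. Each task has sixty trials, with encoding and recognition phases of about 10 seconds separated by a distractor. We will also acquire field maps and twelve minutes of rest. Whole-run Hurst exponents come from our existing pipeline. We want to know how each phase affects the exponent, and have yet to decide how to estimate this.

Comments. Each phase is too brief to analyse alone, so you will have to build a longer series from fragments. Estimates of temporal structure then reflect the construction as well as the source.

For task BOLD, building series this way generally raises the exponent to near that of segmented rest, possibly through altered trial rhythm or narrower fitting scales. Set beside your pipeline's whole-run values, every phase could seem to increase persistence. Spliced values can still distinguish phases and tasks, provided that their comparators are built similarly.

1. In each region, cut six volumes from every phase onset, and join the sixty pieces in order, separately for each phase and task.
2. Cut rest into six-volume pieces, shuffle them and join sixty.
3. Demean and cumulatively sum each series, then calculate the root-mean-square fluctuation after quadratic detrending at each window size.
4. Fit log fluctuation against log window size, over small scales that are straight in every condition.
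5. Compare phases, tasks and segmented rest with each other, one region at a time.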